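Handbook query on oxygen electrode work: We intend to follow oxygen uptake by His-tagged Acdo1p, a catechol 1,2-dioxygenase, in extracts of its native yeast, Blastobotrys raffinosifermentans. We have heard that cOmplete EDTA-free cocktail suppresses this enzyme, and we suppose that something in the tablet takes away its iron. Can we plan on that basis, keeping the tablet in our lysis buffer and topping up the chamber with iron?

Most people would reach for iron first, but iron removal is only a guess. The cocktail can take away over 90% of the activity, and the ingredient responsible is unknown. Switching to an electrode does not avoid that loss.

1. Break fresh cells cold, near pH 7.5, without the tablet or EDTA. Omission works whatever the mechanism.
2. Run the extract immediately. A day in the refrigerator costs about half its activity, and liquid nitrogen freezing destroys it.
3. Include a known-active control and subtract empty-vector uptake, because extracts can consume oxygen in other ways.
4. Skip the iron supplement. At 1 mM, ferric chloride does not improve already active enzyme, while ferrous sulfate roughly halves its rate.
5. Replace any tablet-treated extract, since you cannot rely on desalting to restore it.
6. Investigate iron loading when soluble protein remains inactive in fresh, inhibitor-free extract, because these handling losses are then excluded.

Build the experiment on fresh extract without the tablet, and drop the planned iron rescue.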